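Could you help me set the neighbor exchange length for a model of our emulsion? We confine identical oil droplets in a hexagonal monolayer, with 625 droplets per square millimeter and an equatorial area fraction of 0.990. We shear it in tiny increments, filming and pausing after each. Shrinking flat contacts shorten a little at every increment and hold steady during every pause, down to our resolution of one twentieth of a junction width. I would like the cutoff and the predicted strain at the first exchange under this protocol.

The classical rule that junctions touch before an exchange suits your experiment. It becomes misleading when contacts in a dense, confined emulsion collapse abruptly with a substantial flat part left, roughly one junction width. A model that waits for touching then yields too late. Your contacts remain stable at lengths far below that, so you have already seen that they do not collapse early. Proceed in the ordinary way.

1. Put your inputs into consistent units. The packing fraction is φ = 0.990, and the number density is ρ = 0.000625 per square micrometer. The characteristic droplet spacing, 1/√ρ, is therefore 40 micrometers.

2. Calculate ℓ = α√((1−φ)/ρ), using α ≈ 2.0 for ordered, identical droplets. This gives 2.0 × 0.1 × 40, or 8 micrometers.

3. Enter that as the distance between vertices at which an exchange occurs. Vertices represent the centers of the water-filled junctions, so an edge of 8 micrometers corresponds to essentially no flat contact. If your code measures lengths in units of 1/√ρ, enter 0.20.

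4. Build a hexagonal packing with your droplet area and boundary conditions. Match its orientation to the images, because the angle between the lattice and the shear determines which contacts shorten first.

5. Apply strain in small increments, relaxing the packing after each one as you do at the bench. Record the strain at which the shortest edge first reaches 8 micrometers. Halve the increment to confirm that the answer does not depend on the numerical step.

6. Repeat at the upper and lower bounds of your measured φ. The cutoff depends on the small water fraction, so a 10% error in 1−φ shifts it by about 5%.

Report the resulting strain and its range, together with the lattice orientation. You have no need to enlarge the cutoff or fit α for this protocol.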